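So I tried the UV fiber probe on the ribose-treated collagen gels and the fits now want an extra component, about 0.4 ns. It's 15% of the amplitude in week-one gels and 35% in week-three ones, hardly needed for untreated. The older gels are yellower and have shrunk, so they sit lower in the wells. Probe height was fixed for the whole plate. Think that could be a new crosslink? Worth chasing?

My bet is probe background rather than a new crosslink. The shrunken gels sit farther from the tip, so you collect less of their fluorescence, and yellowing absorbs some too. A constant fast signal from the probe or leaked excitation then takes a growing share, mimicking an age trend. It needn't be large: if the main decay is around 4 ns, 35% of the amplitude is only about 5% of the photons.

It's worth an afternoon, though. Raise the probe above an untreated gel in steps covering the shrinkage, then measure a week-three gel at the untreated gels' original gap. If the component follows distance, it's an artifact. Also record a buffer-only well at identical settings, which includes any plate fluorescence, and compare absolute amplitudes. A fast signal of similar size and arrival time in the blank largely settles it.

For the rerun, set the gap from each gel's surface, subtract the blank waveform, and fit with a freshly measured instrument response and a free time shift. If yours is a cladding-launched, germanium-core double-clad fiber, its own glow should come mainly from the launch end, about 10 ns per meter ahead of the gel signal, so start the fit after that burst if they separate cleanly.

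If the component survives and its absolute amplitude grows with treatment, chase it, since glycation does produce new fluorophores. Lifetime alone can't distinguish a crosslink from other browning products or quenched collagen fluorescence, so start with emission spectra against age-matched controls, then use HPLC or LC-MS, with pentosidine as a known marker.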